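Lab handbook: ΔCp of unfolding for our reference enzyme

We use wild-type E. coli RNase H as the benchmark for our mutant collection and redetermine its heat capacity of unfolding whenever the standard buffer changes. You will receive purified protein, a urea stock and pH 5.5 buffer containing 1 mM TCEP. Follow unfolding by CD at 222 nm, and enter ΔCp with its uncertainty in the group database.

The choice of fitting range matters most. Below 15°C, this enzyme's apparent ΔG holds roughly steady when the model says it should decline. Including that region biases ΔCp downward.

1. Prepare duplicate melts of the wild type itself at 15, 25, 35, 42 and 50°C, as native baselines and solubility permit. Add diagnostic melts at 5 and 10°C. Three temperatures alone would conceal a bad model by fitting perfectly. Never substitute the cysteine-free construct, because the plateau depends on one cysteine, even in TCEP.

2. Give cold samples at least a night to equilibrate, since they relax slowly. This will not cure the plateau. If warm samples aggregate, shorten their incubation and confirm equilibrium by checking that midpoints at different times agree within about 0.1 M.

3. Obtain ΔG from each melt, and fit the values from 15°C upward to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. The equation requires kelvin. ΔHs is the unfolding enthalpy at Ts, the temperature of greatest stability.

4. Overlay the diagnostic melts on the extended curve. Reject and record any cold range that deviates systematically beyond replicate and prediction uncertainty. Repeat the fit with successively higher cutoffs, starting at 5°C. A plateau makes ΔCp increase and then stabilize. Retain cold points that follow the curve, as they constrain it strongly.

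5. Use the thermal melting temperature as a ΔG = 0 point only if unfolding reverses, for example with at least 80% of the CD signal returning on cooling. Otherwise it is not an equilibrium value. Expect the wild type to fail this check at pH 5.5.

6. Resample replicates within each temperature and refit to obtain a bootstrap interval. Also file the residuals and ΔCp at each cutoff, because resampling cannot expose model bias.

The plateau is attributed to non-two-state behavior, but remains unexplained and is no proof of added stability. Repeat step 4 for every new buffer or construct.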